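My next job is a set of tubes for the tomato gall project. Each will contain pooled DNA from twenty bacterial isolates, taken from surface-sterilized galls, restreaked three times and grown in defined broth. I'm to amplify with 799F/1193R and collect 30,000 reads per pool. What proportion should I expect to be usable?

The word "gall" makes me think of a scarce template amid a mass of related sequence, where slight cross-amplification can swamp the product. With gall tissue, chloroplast and mitochondrial reads can exceed 90% even after these primers and a gel cut. Other labs get very clean results from other plants, so for tissue I would check with a pilot, then add C3-spacer blockers against whichever organelles persisted.

But that competition requires plant DNA in the tube. Mine will come from cultures, and any tomato DNA on the first plate cannot multiply through three restreakings and a broth. A host blocker would have nothing to block.

I expect essentially all the quality-filtered reads to be bacterial, which I can see in the routine taxonomy table. I'll run the whole set with the standard protocol at the planned depth.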